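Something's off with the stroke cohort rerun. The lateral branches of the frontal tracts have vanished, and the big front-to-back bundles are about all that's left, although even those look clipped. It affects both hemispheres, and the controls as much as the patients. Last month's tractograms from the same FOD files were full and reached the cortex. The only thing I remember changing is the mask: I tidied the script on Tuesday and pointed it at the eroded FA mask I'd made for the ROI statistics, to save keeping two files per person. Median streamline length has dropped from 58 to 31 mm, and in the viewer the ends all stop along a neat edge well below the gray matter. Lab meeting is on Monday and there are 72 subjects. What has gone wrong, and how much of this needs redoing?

The eroded FA mask is almost certainly the cause. Streamlines stop when they leave the tracking mask, which explains the neat edge and shorter lengths. FA is also low where fibers cross, so the mask cuts the routes that lateral branches take, leaving mainly the big bundle cores.

Confirm it by overlaying the mask on the endpoints, then rerun one control with last month's mask. The median should return to about 58 mm. If it doesn't, compare the old and new commands; for MRtrix files, tckinfo shows the settings. Check whether the same mask variable also controls seeding.

Redo tracking for all 72, along with everything derived from it, including SIFT weights, connectomes and tract averages. The clipped streamlines can't be repaired. Preprocessing and FODs are fine, provided the script didn't overwrite them, as are ROI statistics that never used the tractograms. If last month's outputs survive and no other change was intended, you can simply use those.

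Restore the original whole-brain mask, regenerating it if necessary, and keep both masks under distinct names. Check one patient before launching the batch, since FA masks also remove lesioned and degenerating tissue. Time that run, submit the rest in parallel to a fresh folder, and if they won't finish by Monday, show last month's results.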